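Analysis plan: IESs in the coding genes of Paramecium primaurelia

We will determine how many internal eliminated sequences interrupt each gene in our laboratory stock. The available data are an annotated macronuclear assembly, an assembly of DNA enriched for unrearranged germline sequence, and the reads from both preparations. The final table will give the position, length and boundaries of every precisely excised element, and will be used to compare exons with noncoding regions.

The standard analysis accepts an insertion when one TA-bounded deletion restores the somatic sequence, but this generally discards IESs lying a few bases apart. They align as one insertion, and a single cut removes retained bases between them. We will therefore count elements only after retesting the failures.

**Candidates.** We will collect all rejected insertions. We will also locate excess read-alignment ends, without requiring TA, and locally reassemble sites that have no insertion.

**Pair test.** At each somatic junction we will seek two TAs separated by a spacer, ranging from one base to the aligner's resolution limit. We will split the germline segment wherever that motif recurs internally.

**Acceptance.** Both pieces must be TA-bounded and reach the confident minimum of roughly 26 bp, including one TA. Together they must equal the net insertion length, and their removal must restore the somatic sequence exactly. Ambiguous splits will be flagged.

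**Validation.** Reads must span the spacer and outer junctions. Because the test's error rate is unknown, we will sequence amplicons from independently prepared DNA at selected discordant sites.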